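A hasty reader takes all light above the buffer blank as tagged protein when assaying delivery particles by luminescence. Yet untagged particles also give light, possibly because their own proteins weakly activate the detection enzyme. Scarce cargo can thus be greatly overestimated.

Likewise, beetle larvae missing a digestive enzyme survive better when fed a replacement, but boiled enzyme helps somewhat too, probably as accessible food. In both cases, omitting the whole material exaggerates the importance of one property.

Exercise.

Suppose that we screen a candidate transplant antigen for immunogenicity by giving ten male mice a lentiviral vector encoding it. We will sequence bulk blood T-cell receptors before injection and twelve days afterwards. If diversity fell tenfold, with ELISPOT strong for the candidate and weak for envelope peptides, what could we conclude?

Solution. Baseline blood is another blank missing the whole material, so anything the carrier does gets counted as specific. The candidate corresponds to the tag or catalytic activity, and the remaining preparation to the particle or protein meal. We would risk overrating the candidate, because ELISPOT can miss expansions against other ingredients.

An antigen response exists, but its contribution to the fall is unmeasured. On limited evidence, empty vector alone can reduce diversity about tenfold, even when ELISPOT points overwhelmingly to the antigen.

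Sequence mice given empty vector of matching production, dose, route and schedule, and compare changes at equal depth. Examine clones exceeding 1% and V/J segment biases, which may separate groups that diversity cannot. Attribute to the candidate only what exceeds those controls and the variation between mice.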